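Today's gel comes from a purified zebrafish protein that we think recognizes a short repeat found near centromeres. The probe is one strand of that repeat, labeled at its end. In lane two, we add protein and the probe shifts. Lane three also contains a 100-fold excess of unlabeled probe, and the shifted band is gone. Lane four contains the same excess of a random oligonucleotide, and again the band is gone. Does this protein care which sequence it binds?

We cannot tell yet, and it may care a great deal. Lane four lets quantity make up for weak affinity. With limiting protein and saturating probe, a competitor that binds ten times more weakly still removes about nine tenths of your band at that dose. Notice, too, that we never offered the opposite strand, which could be the better target. So before you say "nonspecific," titrate protein directly against each strand, the duplex and scrambled versions of matching length and composition. The ratios of their apparent dissociation constants answer our question.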